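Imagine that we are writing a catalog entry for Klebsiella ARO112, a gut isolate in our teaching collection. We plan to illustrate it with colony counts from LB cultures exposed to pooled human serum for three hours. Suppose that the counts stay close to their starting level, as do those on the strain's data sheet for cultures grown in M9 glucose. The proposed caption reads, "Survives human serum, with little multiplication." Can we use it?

Yes, we can. Recall when an LB culture misleads us in this assay. It happens when serum kills the cells and we take that as evidence that the strain is sensitive. E. coli Nissle 1917 is the example to remember, since it dies after LB and flourishes in serum after M9 glucose. That is why a candidate killed after LB also needs testing after 24 hours in M9 with 0.5% glucose and 1 mM thiamine.

Now look at what our caption claims. Its first half says that ARO112 survives, and survival after LB is sufficient to say so. Its second half says that the strain multiplies little. That part could depend on the medium, as it does for Klebsiella pneumoniae MH258, which grows more in serum after M9. But our data sheet already covers M9, and ARO112 behaves alike from both media.

We therefore need no extra culture. Divide the three-hour count by the starting count, note that the cells came from LB, and print the caption as written.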